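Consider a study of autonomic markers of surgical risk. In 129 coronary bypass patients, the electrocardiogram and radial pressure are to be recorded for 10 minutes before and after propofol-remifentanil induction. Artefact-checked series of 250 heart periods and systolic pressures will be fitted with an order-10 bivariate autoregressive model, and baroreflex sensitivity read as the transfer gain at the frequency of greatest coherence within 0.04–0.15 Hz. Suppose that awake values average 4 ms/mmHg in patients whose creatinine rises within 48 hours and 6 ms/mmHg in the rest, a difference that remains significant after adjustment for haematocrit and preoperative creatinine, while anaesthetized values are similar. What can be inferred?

The obvious reading is that patients whose creatinine rises after surgery have lower baroreflex sensitivity beforehand. Their heart period changes by about a third less for each mmHg of pressure fluctuation, and the difference is not accounted for by haematocrit or preoperative creatinine.

One might wonder whether this depends on how the gain curve was reduced to one number. Gain varies across 0.04–0.15 Hz, so reading it at peak coherence will give somewhat different values from averaging the band. To manufacture the association, however, the rule would have to act differently in the two groups, for example by consistently selecting different frequencies on otherwise similar, steeply sloping curves. Nothing here suggests that. Peak coherence is a conventional choice that samples the gain where the linear relation between pressure and heart period is strongest and the estimate is generally most reliable. The rule was also specified in advance and applies to everyone, with the same series length and model order, so it was not picked from several alternatives for its significance. Random error in the chosen frequency would mainly add scatter and make a difference harder to detect.

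Nor does the similarity under anaesthesia require a computational explanation. Propofol and remifentanil reduce sympathetic activity and depress the baroreflex, which can compress both groups into a similarly low range. Another summary of the same band would probably shift the absolute values while leaving this overall pattern intact.

The straightforward inference therefore holds. Lower awake baroreflex sensitivity is associated with an early postoperative creatinine rise, independently of the two covariates, whereas the measurement after induction shows no evident separation. As an observational result, this identifies a candidate risk marker without showing that a weak reflex causes kidney injury. The informative time to record it is before induction.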